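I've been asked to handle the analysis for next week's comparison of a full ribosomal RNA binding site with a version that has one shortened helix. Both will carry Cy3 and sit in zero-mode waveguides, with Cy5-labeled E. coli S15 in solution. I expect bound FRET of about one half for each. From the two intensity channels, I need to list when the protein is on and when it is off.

I'll accept an event only if the donor falls as the acceptor rises. Some waveguide traces have an acceptor that drifts by itself, and a halfway FRET cutoff could read that as binding, making a poor RNA site look respectable.

So I'll first pick out traces with that drift and strip out donor blinks and bleaching, which would fake the fall. For each, I'll try the median of the high donor plateau as D0, the no-FRET level. Then I'll multiply the acceptor intensity by (donor − D0)² in every frame. Drift alone scores close to nothing.

One threshold will serve each trace. I'll find the bound score where drift is least and start at an eighth to a quarter of it, if that's safely above noise. Then I'll overlay the calls and look for opposite steps at both ends.

This is workable for S15 with a steady donor, though I can't claim it's more accurate than tuning cutoffs by eye. I'll use it on the drifting traces for both RNAs and leave the clean ones to the midpoint.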